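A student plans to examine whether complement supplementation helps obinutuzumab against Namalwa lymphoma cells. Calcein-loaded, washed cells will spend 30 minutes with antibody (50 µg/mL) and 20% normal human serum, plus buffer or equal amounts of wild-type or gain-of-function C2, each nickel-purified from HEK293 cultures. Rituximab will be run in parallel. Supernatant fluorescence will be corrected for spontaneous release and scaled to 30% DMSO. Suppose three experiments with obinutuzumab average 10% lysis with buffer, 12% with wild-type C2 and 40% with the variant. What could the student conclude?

My first question is whether the variant needs the antibody at all, since no wells are described with serum and variant alone. Could the preparation simply be toxic? Residual imidazole or HEK293 contaminants should be broadly shared with wild-type C2, which adds only two points over buffer. A contaminant unique to the variant would have to release calcein from nearly another third of the cells within 30 minutes in 20% serum. That seems unlikely for a protein purified the same way.

Could it activate complement spontaneously? C2 has to bind C4b and be cleaved by C1s or a MASP before it forms a convertase. A gain-of-function variant makes that convertase more active or longer lived, but it still needs an initiating signal. Background activation in solution would mostly consume complement, with little reaching membranes. Natural serum antibodies could deposit some C4b on Namalwa cells, but that trickle would have to overcome their complement regulators and explain about 28 points of lysis. I find it much more plausible that the variant amplifies the C4b deposited by a saturating dose of obinutuzumab, a type II antibody that activates complement weakly.

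The wild-type result fits this reading, because it suggests that the amount of C2 is not limiting, whereas convertase performance is. Any incomplete release by DMSO would rescale all three values together and leave the comparison intact.

I would conclude that the gain-of-function C2 enhances complement-mediated lysis of obinutuzumab-treated Namalwa cells, about fourfold over buffer and threefold over wild-type C2, while extra wild-type C2 does little. A well with serum and variant but no antibody would formally confirm antibody dependence, and I would expect it to sit near background. The conclusion applies to this line under these conditions and does not yet establish therapeutic benefit.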